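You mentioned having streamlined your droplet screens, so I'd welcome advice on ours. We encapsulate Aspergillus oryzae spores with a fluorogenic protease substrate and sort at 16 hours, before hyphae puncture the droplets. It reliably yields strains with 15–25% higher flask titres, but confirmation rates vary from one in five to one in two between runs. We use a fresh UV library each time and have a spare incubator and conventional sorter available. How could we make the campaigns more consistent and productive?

I haven't run screens myself, but yours is clearly working, and I would keep the 16 hour sort and standardize what goes into it. The likeliest source of variation is the fresh UV library. Fix spore age and density, calibrate the dose to a consistent survival, say 5 to 20%, and freeze one large library in aliquots. Running two aliquots on separate days will show whether the variation comes from the library or the screen.

Next, look at loading and timing. Load about 0.1 spores per droplet from a filtered suspension, since doublets and early germinators mimic high producers. Run parent droplets each time, gate against their distribution, and check that the signal hasn't plateaued. Use the spare incubator for staggered batches, so that each is sorted at the same age. Bear in mind that with only 10 to 20 isolates tested per run, your range could be largely chance.

For productivity, regrow and sporulate the sorted pool, then sort it again to remove lucky droplets. The conventional sorter cannot handle water-in-oil droplets, but it can deposit single spores for a deep-well protease assay, letting you send only the best tenth to flasks. Purify hits twice, because the conidia are multinucleate.

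Finally, mutagenize your best confirmed strain for the next campaign so that the gains can accumulate, checking that it still sporulates well.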